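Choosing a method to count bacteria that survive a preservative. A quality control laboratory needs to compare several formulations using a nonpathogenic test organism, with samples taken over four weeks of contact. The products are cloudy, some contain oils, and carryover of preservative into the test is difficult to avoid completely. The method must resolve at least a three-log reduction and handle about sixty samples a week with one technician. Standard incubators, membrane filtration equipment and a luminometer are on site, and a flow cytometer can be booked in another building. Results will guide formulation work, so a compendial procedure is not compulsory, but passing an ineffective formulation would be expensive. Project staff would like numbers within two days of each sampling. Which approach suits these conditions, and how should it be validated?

Use neutralisation followed by plate counts. They tolerate cloudy products, suit sixty samples a week and give results in 48 hours with a fast-growing organism. ATP readings suffer from quenching and track viability poorly, while droplets and particles confuse flow cytometry.

Inoculate at about a million CFU per gram and sample at days 0, 2, 7, 14 and 28. Disperse 1 g in 9 mL of Dey-Engley broth, adding polysorbate 80 for oily products, and plate tenfold dilutions in duplicate on tryptic soy agar. Pour plating 1 mL of the first dilution detects 10 CFU per gram, comfortably resolving three logs. Tetrazolium in the agar helps distinguish colonies from debris if the organism tolerates it.

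Validate neutralisation for every formulation, because carryover makes a weak preservative look effective. Following USP chapter 1227, add fewer than 100 CFU per plate to neutralised product, neutraliser alone and plain diluent. Require at least 70% of control recovery in three independent runs, including your longest bench holding time. Also confirm that the organism survives in unpreserved product.

If recovery fails, dilute 1:100 or, for filterable products, use membrane filtration with three 100 mL rinses. Report 48-hour counts as provisional and reread at five days, since injured cells grow late. Confirm finalists with a full compendial challenge, including yeast and mould.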